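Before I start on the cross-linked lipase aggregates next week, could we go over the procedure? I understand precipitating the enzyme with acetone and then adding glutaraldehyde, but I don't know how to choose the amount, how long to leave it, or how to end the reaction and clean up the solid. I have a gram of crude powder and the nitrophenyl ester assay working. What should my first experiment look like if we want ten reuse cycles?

Start with a small glutaraldehyde screen, since the best dose depends on your powder. Dissolve 200 mg in 4 mL of 50 mM phosphate at pH 7, spin it clear, and measure protein and activity. Avoid Tris, which consumes glutaraldehyde.

Add 0.5 mL portions dropwise to 4.5 mL of cold acetone and mix for 30 minutes. Redissolve one pellet to check that activity survives, and switch to ammonium sulfate at 80% saturation if it doesn't. To the others, add glutaraldehyde in the hood to 5, 10, 25, 50 and 100 mM (25% stock is about 2.5 M), and mix for three hours at 4 °C.

Spin gently, since hard pellets clump and lose apparent activity. Resuspend in 0.1 M glycine at pH 8 for 30 minutes to quench, then wash at least three times, until the washes are inactive. Store wet at 4 °C.

Assay well-stirred suspensions and choose the lowest dose that doesn't leak. To check, remove the solid midway through an assay: color should then rise no faster than in the blank. If little solid forms or everything leaks, add about 1 mg of BSA per mg of protein before precipitating.

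Run the best two through ten cycles in duplicate, keeping each in one tube, because lost particles easily pass for inactivation.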